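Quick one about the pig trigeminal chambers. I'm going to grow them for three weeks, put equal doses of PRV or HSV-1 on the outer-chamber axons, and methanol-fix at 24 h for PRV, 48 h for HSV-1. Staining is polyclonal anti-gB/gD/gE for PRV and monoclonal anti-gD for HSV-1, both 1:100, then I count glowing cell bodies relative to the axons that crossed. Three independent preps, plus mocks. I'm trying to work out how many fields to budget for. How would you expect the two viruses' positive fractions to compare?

Your two arms differ in antibody and timing as well as virus, so it's worth asking whether those could set the result. A polyclonal against three glycoproteins may well stain more brightly than one monoclonal, and using both at 1:100 doesn't equalise them. But you're scoring cells as positive or negative, and a productively infected neuron should contain abundant gD by 48 h. To create a severalfold gap, the monoclonal would have to miss most of those cells. That's unlikely provided it stains methanol-fixed, HSV-1-infected cells well, and the extra day favours HSV-1 anyway.

Dividing by crossed axons corrects for outgrowth, and errors from branching or bundling should be similar in both arms. What wouldn't cancel is secondary spread to inner-chamber neurons that never crossed. PRV is fast enough that this could inflate its count somewhat, but 24 h leaves limited time after transport and a first round of replication. Watch for clusters of positive neurons and neighbouring non-neuronal cells, though I doubt these would account for the ranking.

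The larger difference should be biological. PRV is in its natural host and replicates aggressively in pig trigeminal neurons. HSV-1 can enter them, but delivery through distal axons tends to favour silent infection, partly because little of the VP16 needed to start lytic transcription reaches the nucleus. Those neurons would stay dark with either style of glycoprotein antibody.

I'd expect a much higher positive fraction for PRV, probably most projecting neurons, against a minority for HSV-1 despite the later fixation. Budget around HSV-1, using 10% as a rough planning figure: collecting 30 to 50 positives would then take 300 to 500 projecting neurons per prep, which may mean scanning several whole inner chambers. Report the result as the fraction expressing late antigen, since HSV-1-negative neurons may still carry genomes.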